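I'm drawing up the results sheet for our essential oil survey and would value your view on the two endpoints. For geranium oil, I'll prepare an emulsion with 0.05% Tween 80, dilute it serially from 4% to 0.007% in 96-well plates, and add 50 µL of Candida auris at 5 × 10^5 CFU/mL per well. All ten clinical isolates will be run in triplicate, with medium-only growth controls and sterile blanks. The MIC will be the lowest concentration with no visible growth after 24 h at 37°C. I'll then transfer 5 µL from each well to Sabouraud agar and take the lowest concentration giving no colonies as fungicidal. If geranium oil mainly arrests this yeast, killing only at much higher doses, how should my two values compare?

Let's start with what a clear well contains. Assuming a final volume of 100 µL, we have 2.5 × 10^5 CFU/mL, so a 5 µL sample carries about 1,250 viable cells if growth is merely arrested. Those should give plenty of colonies, while an empty spot indicates roughly 99.9% killing.

Could Tween 80 supply activity that we credit to the oil? At 0.05% or less, it is generally well tolerated by Candida, and it would have to suppress visible growth to create a false MIC. Our medium-only controls don't test that directly, though a Tween-only well would. It is unlikely to move either endpoint much.

We also transfer oil with the cells, which might keep them arrested on agar and mimic death. Near the MIC, however, only a little dilution is needed to release them, and diffusion and evaporation from a 5 µL spot should provide much more than that.

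So we expect the fungicidal concentration to lie well above the MIC, typically more than fourfold, with the intervening clear wells yielding colonies. We should record both values and their ratio for each isolate. If even the strongest well yields colonies, we report the fungicidal value as greater than that final concentration, allowing for dilution by the inoculum.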